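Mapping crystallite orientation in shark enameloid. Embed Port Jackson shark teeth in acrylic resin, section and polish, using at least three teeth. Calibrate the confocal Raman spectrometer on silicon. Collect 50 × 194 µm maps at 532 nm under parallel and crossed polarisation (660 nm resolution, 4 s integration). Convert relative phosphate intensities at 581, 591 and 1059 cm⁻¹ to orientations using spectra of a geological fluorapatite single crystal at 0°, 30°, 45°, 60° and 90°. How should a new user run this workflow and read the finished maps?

The main question is whether a geological crystal can calibrate a polycrystalline tissue. Transfer would fail if the phosphate bands responded differently to polarisation, but shark enameloid is well-crystallised fluorapatite, close to the reference. Substitution broadens the bands somewhat, and carbonate near 1070 cm⁻¹ should be separated from 1059 cm⁻¹ during fitting, but neither should overturn the angular trends.

Each 660 nm spot also averages many crystallites. Because these lie in aligned bundles, typically micrometres wide, the average is usually meaningful. Mixing matters mainly at bundle crossings and boundaries.

The workflow is sound. The user should polish flat, record each section's orientation to the tooth surface, check silicon at 520.7 cm⁻¹, and measure the reference at all five angles with the same optics and polarisations as the teeth. After mapping at non-damaging power, the three bands should be baseline-corrected and fitted, resin and dentine masked, and ratios converted using the reference curves. Each pixel then gives the dominant c-axis angle relative to the calibrated direction. Uniform regions indicate aligned material, and alternating patches indicate differently oriented bundles. Intermediate values may reflect mixing, and mirror-image tilts are not distinguished without rotating the sample.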